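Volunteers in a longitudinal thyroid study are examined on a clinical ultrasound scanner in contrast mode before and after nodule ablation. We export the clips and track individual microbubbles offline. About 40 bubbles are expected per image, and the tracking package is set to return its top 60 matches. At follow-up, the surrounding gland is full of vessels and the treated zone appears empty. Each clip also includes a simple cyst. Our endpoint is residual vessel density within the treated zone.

Run every clip again with the 60-match maximum disabled before recording any treated zone as avascular. Hold all other settings constant. Ranking works the same way on a clinical scanner as on a research system: the bright gland, together with artifacts, may fill the list before any weak residual vessel is reached. The margin between 40 and 60 does not prevent this. Coherent paths in the treated zone that exceed the background in the cyst will indicate that the software caused the apparent absence.

Do not calculate the endpoint from these diagnostic maps, because newly admitted noise could pass for surviving tissue. Instead, correct neck motion, suppress remaining tissue clutter, and subtract the standard deviation of cyst intensity from every pixel, provided the cyst's noise is representative. Only then localize, with no maximum that images routinely hit, and link persistent detections.

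Filter cutoffs and track lengths from ultrafast imaging are not established at clinical frame rates. Tune them until the cyst is nearly free of tracks while gland vessels remain continuous, and use the same settings at every visit.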